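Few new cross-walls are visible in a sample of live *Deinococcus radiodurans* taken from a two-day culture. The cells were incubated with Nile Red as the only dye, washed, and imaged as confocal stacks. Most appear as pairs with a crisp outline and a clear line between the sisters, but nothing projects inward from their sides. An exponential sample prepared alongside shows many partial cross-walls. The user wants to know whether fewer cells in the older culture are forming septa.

**Likely cause.** Fewer cells are forming septa, as is usual when a culture leaves exponential growth.

**Could the stain be missing them?** That concern arises when live *D. radiodurans* is viewed with the wall probe BADA. A pulse of about 30 minutes marks the periphery while leaving growing septa essentially dark, so a membrane dye is needed to find them. This sample was stained with Nile Red, which diffuses through membranes and reveals septa. The images can therefore be read at face value.

**Action.** Go through each stack and score every cell as having no new ingrowth, a partial septum, or a newly closed septum. Check neighboring planes, and use one rule throughout for counting the members of pairs and tetrads. Divide the number of cells with partial septa by the total scored. Do the same for the exponential sample, and repeat with independent cultures.

**Reporting.** Give the result as the fraction of cells undergoing septation at sampling. No additional dye or change in staining is required.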